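A spun cell lysate looks perfectly clear, but it still holds DNA and RNA. Add a fluorescent probe that reports binding by tumbling more slowly, and you get a signal even without its target, probably because those nucleic acids make the liquid more viscous.

Now think of dopamine transporter scans, resized to a standard brain. In small heads the target structure comes out too large, so a fixed quota of bright voxels captures just its core and overstates binding. Both numbers climb for reasons unrelated to the question asked.

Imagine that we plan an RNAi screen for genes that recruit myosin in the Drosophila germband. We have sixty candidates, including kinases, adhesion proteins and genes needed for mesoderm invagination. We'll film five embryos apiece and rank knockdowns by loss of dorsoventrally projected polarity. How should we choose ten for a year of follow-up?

Notice that some candidates alter tissue movement, and our ranking is sensitive to orientation. Rank on a mixed score and you select for all its ingredients. Alignment does here what nucleic acid or head size did there. Knockdowns that weaken invagination may look short of myosin polarity, and we could spend our year on the wrong genes.

The pull of invagination can bring myosin-rich junctions round towards the dorsoventral axis, increasing projected polarity while recruitment stays the same. Other groups have had mixed results, so check orientations for each knockdown. Then take every cell's second harmonic of intensity against junction angle, and calculate its unprojected amplitude before you average. Keep a separate list for alignment defects, and choose your ten by amplitude and its rate of change, with embryos as replicates.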